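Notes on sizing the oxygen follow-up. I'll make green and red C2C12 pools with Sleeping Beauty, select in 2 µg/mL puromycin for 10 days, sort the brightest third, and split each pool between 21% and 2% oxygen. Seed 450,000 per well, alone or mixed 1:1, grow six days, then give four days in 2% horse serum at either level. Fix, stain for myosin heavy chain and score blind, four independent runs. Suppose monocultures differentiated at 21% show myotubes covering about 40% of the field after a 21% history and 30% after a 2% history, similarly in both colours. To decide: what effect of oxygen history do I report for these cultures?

Let's look at what differs between the arms. We select and sort before splitting each pool, so both oxygen histories inherit the same insertions and any loss of myogenic capacity from that handling. A reporter or pool artefact would have to interact with oxygen, and do so similarly in both colours, which seems unlikely. Both arms then differentiate at 21%, and monocultures avoid any complication from green and red cells fusing.

Next we ask whether coverage just reflects how many cells were there at the serum switch. To explain the gap, the 2% cultures would need to be substantially sparser. But 450,000 cells is already roughly 47,000 per cm² if these are six-well plates, and more in smaller wells. C2C12 cells should reach confluence within a few days at either oxygen level, so a large shortfall on day six is unlikely.

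Those days at confluence could also let differentiation begin early, perhaps more readily at 21%. That could contribute appreciably, but it would be one way oxygen history acts in these cultures. It would matter to a claim of lasting memory within individual cells, which we don't need to make.

So we report that six days at 2% oxygen, compared with 21%, lowered myosin heavy chain-positive myotube coverage from about 40% to 30% after four days of differentiation at 21%. That is a fall of about 10 percentage points, or 25% in relative terms, similar in both colours. We size the follow-up on that difference and its spread across the four runs.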